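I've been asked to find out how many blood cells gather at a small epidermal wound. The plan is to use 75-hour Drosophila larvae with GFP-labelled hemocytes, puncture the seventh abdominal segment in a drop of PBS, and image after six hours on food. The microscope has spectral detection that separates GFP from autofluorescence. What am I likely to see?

Wounds can glow on their own, but spectral detection should deal with that.

I have been picturing a neat hole, though, and this one is in a wall with pressure behind it. Loose contents tend to get pushed into such gaps. In PBS, larvae this age regularly expel gut and fat body, so I expect some to die and others to have tissue lodged in the wound. I couldn't tell cells responding to the epidermis from cells attached to a damaged organ, and might overstate recruitment.

So I'll puncture under mineral oil, which in practice keeps the organs inside, though the reason isn't established. I'll use 50 µL on about eight parafilm layers, then give wounded and unwounded larvae ten minutes in the oil on ice before food. A trial batch will tell me my yield. I'll discard anything with a protrusion, and count cells only at wounds with a melanized clot.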